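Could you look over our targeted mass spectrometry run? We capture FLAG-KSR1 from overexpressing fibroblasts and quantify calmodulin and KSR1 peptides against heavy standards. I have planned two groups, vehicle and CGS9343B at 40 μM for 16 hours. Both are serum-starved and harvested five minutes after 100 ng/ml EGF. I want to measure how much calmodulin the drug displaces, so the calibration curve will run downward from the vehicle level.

Both of your groups receive EGF, which itself releases calmodulin from KSR1 within about a minute. Your vehicle reference may therefore sit near background. CGS9343B prevents that release without shifting resting binding, so expect more calmodulin in the treated group, possibly well above your calibration range. The contrast can persist through hours of bead capture, whichever detector follows.

1. Compare lysis and washing in 1 mM calcium with 1 mM EGTA. Chelation abolishes this interaction, so use calcium for the main run. Include untagged cells to measure background.
2. Harvest drug-free cells at 0, 1, 5 and 10 minutes of EGF. Confirm the direction of change and select a time when it is complete. Calibrate from background to above the resting level.
3. Expand to four groups by adding unstimulated vehicle and unstimulated drug. Prepare at least three independent sets.
4. For each sample, divide background-corrected calmodulin by captured KSR1, and scale unstimulated vehicle to 1. Subtract resting from stimulated within each treatment, then compare those differences. About −1 means complete release, while about 0 with an unchanged baseline means release was blocked.
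5. Verify that the overnight treatment preserves viability, protein abundance and resting MEK and ERK binding. Measure EGF receptor phosphorylation too, since a silenced receptor would also leave the complex intact.
6. Assess KSR1 recruitment and ERK activation in membrane and cytoplasmic fractions. Retained complex can accompany lost membrane signaling while cytoplasmic activation continues.

This expectation rests on a single antagonist in one overexpressing line, and the drug may not impair ERK activation at normal KSR1 levels. Repeat with a structurally unrelated antagonist and endogenous KSR1 before generalizing. Even a clean result would not show that the drug directly stabilizes the complex.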